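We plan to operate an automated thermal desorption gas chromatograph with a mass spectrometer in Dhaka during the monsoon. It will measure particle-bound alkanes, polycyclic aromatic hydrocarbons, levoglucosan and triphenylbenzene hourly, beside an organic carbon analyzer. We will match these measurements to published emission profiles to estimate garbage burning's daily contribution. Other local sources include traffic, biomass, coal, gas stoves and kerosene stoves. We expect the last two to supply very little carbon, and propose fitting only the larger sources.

A quick fit of the larger sources could present the garbage contribution as firm when it depends heavily on the source list. In chemical mass balance models of Kathmandu Valley winter air, removing gas, which is assigned only a percent or two of organic carbon, raises garbage by roughly half while fit statistics hardly move. That happens even with the garbage tracer triphenylbenzene in the fit. Whether it carries over to hourly monsoon measurements in Dhaka, or to kerosene, is unsettled. If it does, our short list would conceal a large sensitivity, so we will proceed as follows.

1. We will build the base model from local fuel use, including gas and kerosene. Each marker concentration will be fitted as the sum of every source's carbon contribution multiplied by its marker-to-carbon ratio.

2. We will remove gas and rerun the same hours, holding the markers, measurement uncertainties and other profiles fixed. This is the central comparison.

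3. We will calculate the change in every source's contribution and compare it with the model's uncertainty. Similar fit statistics will not count as agreement, and less unassigned carbon will not count as proof of a better model.

4. We will restore gas and repeat the comparison with only kerosene removed.

5. Starting from the base model, we will swap garbage and biomass profiles one at a time and record the range. In the Kathmandu models, a more smoldering garbage profile raises garbage about as much as omitting gas, and other biomass profiles can change biomass severalfold. We will use the swaps to measure sensitivity, since they cannot select the correct profile.

6. We will apply no correction factor from Kathmandu. Where removing a small source changes contributions by less than their uncertainty, we will report the base result. Where the change is larger, we will retain that source and publish both estimates alongside the profile range.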